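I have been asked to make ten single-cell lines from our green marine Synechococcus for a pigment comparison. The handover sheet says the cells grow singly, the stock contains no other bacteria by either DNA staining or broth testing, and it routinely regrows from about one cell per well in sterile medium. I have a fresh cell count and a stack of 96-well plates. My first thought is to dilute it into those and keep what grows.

This stock regrows from lone cells with no other bacteria present. Liquid dilution fails when cyanobacteria depend on heterotrophs that get diluted away. For a mixed, dependent culture, I would dry dilute spots on a 0.2 µm filter over agar containing live helpers. Here I have neither dependence nor contaminants, so ordinary dilution will do.

I will seed three plates at 0.1 cell per well. Poisson statistics predict growth in about a tenth of the wells, with roughly 95% of those founded by one cell. I will expand ten.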